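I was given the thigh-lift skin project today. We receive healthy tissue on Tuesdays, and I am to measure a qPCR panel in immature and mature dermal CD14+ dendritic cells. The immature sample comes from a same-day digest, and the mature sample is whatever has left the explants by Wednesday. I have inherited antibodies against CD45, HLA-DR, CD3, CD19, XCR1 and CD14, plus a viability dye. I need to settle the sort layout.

Will CD14 catch the same cells on both days? Probably not. Tuesday's digest will include CD1c− macrophages even after I remove autofluorescent cells. Those stay in the dermis, so Wednesday's CD14+ cells will be essentially the CD1c+ dendritic subset. If macrophages contribute half of Tuesday's RNA, a constant dendritic-specific transcript will look doubled.

So I need a CD1c antibody, and I must collect CD14+CD1c+ cells on both days. After testing that our collagenase spares the markers, I will gate live CD45+HLA-DR+ singlets and drop CD3+, CD19+, XCR1+ and autofluorescent events. Each preparation gets its own fluorescence-minus-one controls, and CD1c-dim cells count because culture lowers the signal. Yields will be small, so I will run a pilot.

Tuesday's CD14+CD1c− cells go into a reference tube, which will help me spot contamination among falling transcripts. CD80 and CD86 will serve only as maturation readouts.

Not every lab sees this division. I will digest the spent explants to see whether the CD1c− cells really stayed, and culture both fresh subsets for a day to check that the negatives remain negative.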